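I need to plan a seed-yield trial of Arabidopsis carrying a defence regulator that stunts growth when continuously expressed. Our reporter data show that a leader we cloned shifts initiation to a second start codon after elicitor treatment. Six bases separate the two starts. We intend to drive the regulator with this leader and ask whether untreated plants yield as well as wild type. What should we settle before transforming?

Most people would simply put the first start out of frame, but ribosomes that skip it would still make regulator, and your trial would measure the cost of that leak. Within the full leader, also strengthen the first start's Kozak context and add 15 spacer nucleotides. With one frameshifting base, your gap totals 22, and the regulator begins at the second start. Use both additions, since either alone may leak and induction can tolerate the pair. This rests on one leader, so immunoblot mock and elicited lines before sowing the trial.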